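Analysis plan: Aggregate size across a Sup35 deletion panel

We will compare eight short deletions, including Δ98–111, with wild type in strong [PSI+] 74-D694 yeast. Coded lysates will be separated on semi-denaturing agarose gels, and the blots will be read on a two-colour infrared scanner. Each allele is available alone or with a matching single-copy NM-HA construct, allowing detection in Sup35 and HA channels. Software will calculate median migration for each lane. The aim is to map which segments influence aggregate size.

Each lane profile arises from aggregates assembled in living cells, so in a strain expressing NM-HA, both scanner channels describe material formed in the fragment's presence. Agreement between channels therefore cannot show that the tracer is harmless. Matching NM-HA eliminates the slight size increase of Δ98–111 on conventional SDD-AGE blots, and we expect the same with infrared detection. Whether it affects the other seven deletions remains to be checked.

The primary analysis will use only strains without a tracer, at matched Sup35 levels. For each allele, we will subtract the mutant's median migration distance from that of wild type on the same gel, using the Sup35 channel. Positive values indicate larger aggregates, and a shift must recur across independent cultures.

Fragment-bearing strains will be analysed separately. Their size data will be accepted only for alleles whose reproducible tracer-free shift retains its sign and approximate magnitude. Any other tagged work will use matching full-length Sup35 with three HA epitopes between M and C, after confirmation against the primary result. The final map will be drawn from the tracer-free values.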